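Gene knockdown is meant to reveal what cells cannot do without a protein. With SIRT1, however, the total can fall steeply while a substantial amount still gathers at a DNA break, possibly because very little is needed there. Unchanged repair is then misread as showing that the protein is irrelevant.

Drug blockade has the same aim. In isolated retina, the customary mixture can leave some neurons firing when a light goes out, probably because certain glutamate receptors escape full inhibition. Electrical coupling may wrongly get the credit. Each treatment leaves a working fraction of what it was supposed to remove.

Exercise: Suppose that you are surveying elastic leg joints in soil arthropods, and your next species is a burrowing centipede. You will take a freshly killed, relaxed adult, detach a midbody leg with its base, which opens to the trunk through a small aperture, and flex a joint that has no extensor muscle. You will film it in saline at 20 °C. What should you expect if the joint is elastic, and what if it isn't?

Solution: The tempting answer, that only an elastic joint will straighten, treats a lost source as a total absence. Wherever some activity stays at the site of action, the response can outlive the treatment. Losing trunk pressure resembles losing most of the cell's SIRT1, while fluid behind the aperture resembles the protein still at the break. Elasticity, like electrical coupling, stands to get undeserved credit. You could therefore see fast extension either way.

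Detached legs of spirostreptid millipedes and stone centipedes both straighten in a fraction of a second. The millipede's narrow coxa probably confines hemolymph, so the bend supplies its own restoring pressure, whereas the stone centipede has a springy membrane. Kinship cannot settle which your species uses.

To make the predictions differ, retest without the coxa, and then with both adjoining segments cut across at mid-length and left open. A hydraulic joint should slow sharply and then stay bent. An elastic one should remain quick, and if its ventral membrane is the spring, cutting that while preserving the dorsal hinge should nearly stop it.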